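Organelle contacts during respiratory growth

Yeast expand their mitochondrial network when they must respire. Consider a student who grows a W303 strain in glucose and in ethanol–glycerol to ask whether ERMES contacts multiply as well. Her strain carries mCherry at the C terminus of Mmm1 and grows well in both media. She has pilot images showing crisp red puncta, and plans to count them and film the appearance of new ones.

In roughly one cell in four, C-terminally tagged Mmm1 forms some puncta that have neither a neighbouring mitochondrion nor detectable ERMES partners. Mmm1 is an ER membrane protein, and its accumulation at a point does not establish that the second organelle is there. The nature of these puncta is unknown.

Routine controls can miss them. The cells grow, most puncta colocalize properly, and one extra punctum in every fourth cell adds only about 5% to a typical mean. Yet any particular punctum, including an apparent newborn contact, may be misidentified.

The student should therefore begin by tagging Mdm12 or Mdm34 at the C terminus, at the native locus, in cells expressing a mitochondrial matrix marker. She then records whole-cell stacks of both colours at intervals of 0.2–0.3 µm. Working slice by slice, she counts puncta that overlap or adjoin the matrix signal, because the complex lies on the organelle's surface. Puncta labelled for two subunits can define the acceptable distance.

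Should Mmm1 be unavoidable, every punctum must pass this test, preferably with a second subunit present. Neither intensity nor longevity is a validated substitute. She reports the proportions of rejected puncta and affected cells in each medium, and describes her pilot data simply as Mmm1 foci.

During filming, association must hold throughout each track. Puncta travel with mitochondria at about 0.4 µm per minute. An appearance counts after one minute of persistence, while fusion or fission requires one minute in each state and must be visible in one plane. Short tracks set only lower limits on lifetime.

She can expect five or six puncta per cell in glucose and around nine in ethanol–glycerol. Low counts call for checks of mitochondrial morphology, punctum brightness and protein level before any claim of tether loss. These benchmarks rest on limited evidence and need checking in her own cultures. Finally, colocalization proves neither bridging nor lipid transfer, and ERMES labels do not report other tethers.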